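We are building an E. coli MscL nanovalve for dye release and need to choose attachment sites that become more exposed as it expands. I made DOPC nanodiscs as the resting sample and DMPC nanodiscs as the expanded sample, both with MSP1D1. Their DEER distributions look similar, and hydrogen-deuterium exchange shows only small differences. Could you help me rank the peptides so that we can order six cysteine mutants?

Hold the order, because both samples are probably closed and your ranking would say little about expansion. DMPC forms thin bulk bilayers, but that does not make it flatten MscL in a disc. The longer, high-melting lipid DSPC is the better candidate.

Remake the second sample with channel, scaffold and DSPC near 1:1:80, dissolving the lipid in 20 mM cholate and 0.05% DDM. Allow 40 minutes at room temperature, then use detergent-adsorbing beads overnight at 4 °C and purify the loaded discs. Avoid warming toward the 55 °C transition, which might weaken the effect, though that remains untested.

Before repeating the exchange, confirm that DEER in replicate DSPC preparations lies further from the simulated closed distribution than it does in DOPC. Then rank peptides by DSPC uptake minus DOPC uptake, expecting gains near the pore entrance. Exchange also reflects backbone flexibility, so test each chosen site's labeling directly.

These sites will describe an expanded, possibly subconducting state. Verify dye release separately, since DSPC cannot be assumed to act this way in vesicles.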